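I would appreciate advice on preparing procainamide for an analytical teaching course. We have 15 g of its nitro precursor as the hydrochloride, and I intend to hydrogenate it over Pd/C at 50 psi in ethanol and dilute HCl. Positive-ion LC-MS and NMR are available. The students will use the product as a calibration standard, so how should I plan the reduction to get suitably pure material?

Test the choice of acid before committing the 15 g. With 7′-nitronaltrindole, hydrogenation over Pd/C in HCl buffer gives a monochlorinated byproduct of the amine. A similar impurity would compromise your standard even after complete conversion.

Whether your compound is affected is an open question. The chlorine may enter naltrindole's phenol ring, which you lack. Alternatively, the hydroxylamine intermediate may lose water and pick up chloride, a route that needs no phenol. That possibility justifies two small reactions.

1. Convert a few hundred milligrams to the free base with aqueous carbonate and ethyl acetate. Wash the extract with water instead of brine, then dry and concentrate it. Your salt would otherwise put chloride into both reactions.
2. Hydrogenate one portion under your planned HCl conditions and another with acetic acid in place of HCl. Match the catalyst loading, concentration and pressure.
3. Take both to completion, purge with nitrogen, and filter, keeping the catalyst wet.
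4. Run LC-MS on the crudes, since purification could remove the evidence. Locate procainamide at m/z 236, then search for a separate chromatographic peak with ions at 270 and 272 in a ratio near 3:1. This detects chlorination but tells you neither its position nor its mechanism.
5. If both crudes contain that peak, examine the precursor for chlorinated material and the reagents for stray chloride before continuing.
6. If neither contains it, use your original conditions and examine the full-scale crude again.
7. If only the HCl crude contains it, abandon HCl and scale up the free base in acetic acid, confirming that the large batch is also clean.

Raney nickel with hydrazine gives clean amine in the naltrindole case and is a reasonable reserve, though it would need its own trial here. Begin with the two small hydrogenations, and choose the acid from those crudes.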